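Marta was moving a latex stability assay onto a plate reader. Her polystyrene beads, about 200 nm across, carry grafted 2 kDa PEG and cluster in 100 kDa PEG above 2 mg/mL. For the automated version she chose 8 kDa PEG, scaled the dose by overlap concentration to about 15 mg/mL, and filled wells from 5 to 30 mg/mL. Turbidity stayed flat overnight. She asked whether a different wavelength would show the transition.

Beads with this coating can need 40–50 times more short PEG by mass than 100 kDa PEG, far beyond what overlap scaling predicts. Marta's transition probably lies near 80–100 mg/mL, so her wells were most likely still dispersed, and another wavelength would not help. She should mix a 300 mg/mL stock into wells spanning 40–150 mg/mL, with a polymer-free blank, and read near 20 °C. Separation should be rapid, so she should also inspect for sediment. The multiplier has little evidence behind it, and this wider plate will check it.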